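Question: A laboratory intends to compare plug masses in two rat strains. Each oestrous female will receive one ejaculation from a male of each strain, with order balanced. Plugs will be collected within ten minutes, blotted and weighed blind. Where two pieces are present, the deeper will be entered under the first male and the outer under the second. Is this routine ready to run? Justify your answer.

Model answer: The routine equates a visible boundary with a boundary between sources. That is unsafe whenever separately delivered materials can adhere, because the combined body may give way at a point other than where they met.

The two rats' ejaculates have that opportunity. In bank voles, a cleanly detached deep piece can contain material from both males, while the outer one holds only part of the second male's. Whether rats do this needs checking, but if so, second males would be undercredited and first males' retained material inflated. Balancing order would spread the error between strains without restoring anyone's true value, and could leave a strain difference blurred.

The plan therefore needs revision. Compare strains using single matings, with males rested for at least a week. For double plugs that may be mixed, retain the piece masses and total, regard each male's mass as unmeasurable, and report the exclusions. To find out whether rat plugs mix, give one male a diet in which half the lysine carries carbon-13 for at least 40 days, and his rival the unlabelled equivalent. Mass spectrometry of both halves of every piece should then show whether any contains protein from both.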